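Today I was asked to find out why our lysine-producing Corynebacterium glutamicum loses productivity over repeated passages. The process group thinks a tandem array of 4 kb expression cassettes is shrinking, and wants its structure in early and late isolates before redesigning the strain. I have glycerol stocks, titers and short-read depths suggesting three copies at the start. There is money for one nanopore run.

I need molecules spanning 12 kb plus flanks. Beads could leave me 2–8 kb, and detergents alone probably won't release DNA. Zymolyase with detergents can give about 20 kb, possibly because it carries protease alongside its yeast glucanase. I'll use 30 units per 2 ml of the complete buffer (2% each SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA, 1 mg/ml RNase A), at 50°C for 30 minutes and then 37°C for 3 hours. It's little tested, so I'll purify gently and check length on a gel first.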